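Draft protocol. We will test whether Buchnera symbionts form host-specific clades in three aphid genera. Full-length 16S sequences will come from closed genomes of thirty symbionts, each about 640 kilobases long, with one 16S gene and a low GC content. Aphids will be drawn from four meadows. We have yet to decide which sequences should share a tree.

Comments. Each tip here stands for an organism, which can mislead when a genome holds divergent versions of the marker, because tips may group by version. Endozoicomonas trees therefore need new and reference sequences sorted by copy type. That problem requires at least two copies, however, and each of your genomes has one. There is nothing to sort, so proceed normally.

1. Pool all thirty sequences and align them with outgroups.
2. Infer maximum-likelihood and parsimony trees with 1,000 bootstraps each, and a Bayesian tree checked for convergence.
3. Claim host specificity only for clades retained in their strict consensus, preferably those spanning several meadows.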